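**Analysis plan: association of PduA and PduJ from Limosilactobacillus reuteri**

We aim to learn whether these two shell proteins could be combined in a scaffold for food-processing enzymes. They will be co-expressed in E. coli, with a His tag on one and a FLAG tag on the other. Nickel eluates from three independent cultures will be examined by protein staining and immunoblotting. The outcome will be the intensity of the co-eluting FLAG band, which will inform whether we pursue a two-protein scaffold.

No negative call will rest on a single tag arrangement. Among the related carboxysome proteins, Synechocystis CcmK3 and CcmK4 co-assemble but give diminished bands when tagged at matching ends, so intensity alone could lead us to reject a usable pair.

A subunit that is soluble alone will serve as bait. Each run will include that subunit co-expressed in His and FLAG forms as the reference, and separately induced cells combined before lysis as the background sample. Lysate, soluble fraction and eluate will all be stained and blotted.

Results will be assessed in this order:

1. Eluates without bait will be classed as uninformative. Low or fragmented bait will prompt a trial with His at the opposite terminus.
2. Good bait with a faint partner band, relative to the reference, will prompt a trial with FLAG relocated.
3. Intact bait with a clear partner band, absent from the background sample, will count as association.

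We will build the scaffold on a design that meets the third criterion. If none does after these trials, we will proceed with a single-protein scaffold.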